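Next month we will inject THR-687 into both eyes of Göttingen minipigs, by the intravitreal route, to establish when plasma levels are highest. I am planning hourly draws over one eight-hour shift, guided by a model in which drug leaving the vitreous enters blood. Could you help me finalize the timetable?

Arrange night cover. Your model will peak near two hours, whereas minipig plasma THR-687 reaches a broad high after half a day to a day, beyond your shift.

Simulate a slow transit step alongside direct entry. Because results differ by laboratory and compound, pilot one dose, with frequent draws from the first hour through three vitreal half-lives and a tail to six, making sure to bracket 12–24 hours. If the direct curve fits throughout, retain it. If the peak comes clearly later, fit the transit compartment and build your timetable around the measured peak.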